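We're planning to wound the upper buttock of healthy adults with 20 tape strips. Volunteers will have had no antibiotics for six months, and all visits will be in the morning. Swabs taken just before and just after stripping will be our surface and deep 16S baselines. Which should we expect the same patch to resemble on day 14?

Lingering antibiotic effects are the usual concern, but your six-month exclusion makes them unlikely to matter.

Notice instead that the injury sets the depth of your reference. Dig beyond the populated part of anything, and a sensitive assay reports mostly stray material from handling.

Day-14 communities tend to resemble the deeper stratum corneum, but your tape may remove that community before you sample it. Your follow-ups could then look closer to the surface simply because the alternative is a contaminant profile.

At this site, bacterial DNA can drop below detection by about 15 strips. Not every lab finds the same, so check 0, 5, 10 and 15 strips against blanks by qPCR. Unless that says otherwise, take the deep baseline at about 10 and use 15 for wounding. Give each baseline depth its own patch on one buttock, and prepare a separate wound for each follow-up on the other.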